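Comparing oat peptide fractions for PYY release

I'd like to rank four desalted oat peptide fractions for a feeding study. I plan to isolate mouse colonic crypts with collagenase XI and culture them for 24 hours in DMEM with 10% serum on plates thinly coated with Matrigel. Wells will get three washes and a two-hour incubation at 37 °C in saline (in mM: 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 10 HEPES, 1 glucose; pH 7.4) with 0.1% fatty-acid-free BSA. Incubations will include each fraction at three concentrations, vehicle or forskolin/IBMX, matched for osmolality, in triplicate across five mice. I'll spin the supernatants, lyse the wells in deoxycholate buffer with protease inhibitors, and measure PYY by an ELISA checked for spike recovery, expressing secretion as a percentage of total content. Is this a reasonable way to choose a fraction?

Expressing secretion as a percentage of content should correct for uneven crypt seeding, so I first want to know what else could separate a peptide well from a vehicle well. Salt and osmotic effects are covered by desalting and matching. Oat peptides could interfere with the ELISA, but spike recovery addresses that, provided it covers the actual incubation mixtures and lysate. Low glucose seems reasonable for keeping basal release down, and forskolin/IBMX will show whether the cells can respond.

Reading through the saline, though, I find 2.6 mM calcium and no magnesium. Crypt cells grip a thin Matrigel coat through integrins, which depend on magnesium for binding, and calcium is a poor substitute. Three washes followed by two warm hours without magnesium or serum could loosen these fragile cultures. Cells lost during washing mainly cost signal. Cells that lift during incubation matter more, because they secrete into the supernatant and are then spun out, taking their remaining PYY out of the total. Any that rupture add PYY directly. Both routes inflate apparent secretion.

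Would the vehicle wells correct for this? Only if every treatment lost cells equally. The fractions may differ in metal binding, residual minerals and surface activity, so they could worsen or relieve detachment to different degrees. The most disruptive fraction might then look like the best stimulant, while forskolin still gave a convincing response and spike recovery looked normal.

I also wonder whether these peptides would reach the colon intact after feeding. That limits how well any crypt assay predicts the outcome, but testing it is the job of the feeding study, and it does not invalidate a screen.

I would make one change, adding about 1.2 mM MgCl₂ to the wash and incubation saline, and then run the comparison as described. I am fairly confident that the omission creates an avoidable risk of misranking, though less sure how much detachment it would cause. With magnesium present, this is a reasonable way to choose.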